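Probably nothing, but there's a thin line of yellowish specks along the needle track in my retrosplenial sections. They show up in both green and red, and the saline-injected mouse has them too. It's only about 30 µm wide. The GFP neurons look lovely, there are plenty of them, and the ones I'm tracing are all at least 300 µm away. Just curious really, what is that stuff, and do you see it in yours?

It's almost certainly autofluorescent debris from the needle injury, and it's a very common sight along injection tracks. The needle causes a tiny bleed and damages a little tissue, then microglia and macrophages clear it up and are left holding lipofuscin-like pigment and blood breakdown products. That material fluoresces over a broad range of wavelengths, so it appears in both green and red and looks yellowish, whereas GFP is essentially confined to green.

Your saline mouse is the control that settles it, because it shows that the specks appear without any virus or GFP. A line only 30 µm wide is what you'd expect from a clean injection, and with healthy neurons at least 300 µm away, there's no reason to change your protocol or treat the sections.

Carry on tracing. If a dendrite ever passes close to the track, glance at the red channel and disregard any speck that appears in both, particularly if you're counting spines or using automatic detection. The line is also a handy record of where your needle went, so it's worth including in an overview image.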